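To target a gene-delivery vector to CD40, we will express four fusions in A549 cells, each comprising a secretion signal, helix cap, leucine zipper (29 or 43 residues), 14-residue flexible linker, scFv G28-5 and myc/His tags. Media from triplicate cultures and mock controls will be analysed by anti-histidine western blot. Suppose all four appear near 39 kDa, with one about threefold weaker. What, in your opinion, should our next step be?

An scFv of about 27 kDa plus zipper, cap, linker and tags should total roughly 35–38 kDa, so bands near 39 kDa that are absent from mock medium fit the intended products. The two zipper lengths differ by only about 1.5 kDa and may barely resolve. If the tags are C-terminal, as listed, their detection also indicates complete translation.

The weaker band might reflect something other than secretion. All four proteins carry the same epitope, are denatured and are similar in size, so antibody response should largely cancel between them. Differences in transfection, cell number or transfer of differently charged zippers need not cancel, and the threefold gap should not be taken as an intrinsic defect. However, it would affect the choice of construct only if too little protein were available to test, and a visible band makes that unlikely. Concentrating the medium can make up the difference.

The N-terminal zipper could also disturb folding or obstruct the binding site, since the variable-domain N-terminus lies fairly near the antigen-binding loops. However, a 14-residue flexible linker provides considerable clearance, scFvs commonly tolerate N-terminal fusions, and secretion suggests that the proteins have passed folding quality control. Loss of binding is therefore unlikely, although a denaturing blot cannot demonstrate activity.

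The next step is to take all four forward into a CD40-binding assay. The media should be adjusted to similar fusion concentrations and titrated on CD40-positive and matched CD40-negative cells, with detection through the myc tag by flow cytometry. Mock medium provides the background, and competition with parental G28-5 confirms specificity. All four will probably bind, and the weaker producer needs neither redesign nor exclusion at this stage. Those that bind can then be tested for pairing with the complementary zipper on the vector and for CD40-dependent gene transfer.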